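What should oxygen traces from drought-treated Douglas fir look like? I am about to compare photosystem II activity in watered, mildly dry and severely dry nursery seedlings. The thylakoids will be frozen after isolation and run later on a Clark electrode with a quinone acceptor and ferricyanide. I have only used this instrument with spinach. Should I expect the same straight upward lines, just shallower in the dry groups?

You may get those, but don't count on it. Freeze-thawed thylakoids of Scots pine and Norway spruce can take up oxygen when lit, even with acceptors present. The electrode shows only the balance, so if Douglas fir does likewise, uptake could pass for drought damage. A dark baseline would not correct it.

Removing oxygen helps in Scots pine, but you need to check whether it helps in your species. Split preparations from every watering group, including the controls and the driest seedlings, into paired aliquots. Use acceptors in both and do a few repeats. Run one in air-saturated buffer. For its partner, bubble the buffer with nitrogen to zero oxygen, add the thylakoids, and bubble briefly until zero returns. Stop the gas, seal and apply the same light.

Oxygen is interfering if the air traces gain less, curve downward or go negative. If the pairs agree throughout, carry on in air. If they disagree in even one group, purge all your samples and report net values.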